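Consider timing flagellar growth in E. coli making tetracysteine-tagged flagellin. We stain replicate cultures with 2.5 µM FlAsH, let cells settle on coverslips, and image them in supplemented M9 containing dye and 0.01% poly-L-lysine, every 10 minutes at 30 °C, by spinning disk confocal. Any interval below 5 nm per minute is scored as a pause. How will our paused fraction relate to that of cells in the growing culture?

Let's follow one cell. It leaves an aerated culture, settles on glass, and then sits for the whole movie in 0.01% poly-L-lysine. That is 100 µg/ml of free polycation, a concentration in the antibacterial range, and it bathes the entire cell. It binds lipopolysaccharide, disrupts the envelope and can dissipate the proton motive force. M9's salts will soften this, but we can't count on them to prevent it. Flagellin export runs on that same force, so a stressed cell can slow or stop elongating while its filaments still look bright and normal.

We should also consider our threshold, which is only 50 nm per interval, well below confocal resolution. Length errors could misclassify slow filaments in either direction, but matter little for those adding hundreds of nanometres. Slowing by polylysine would push more filaments into that ambiguous zone.

So we'll most likely overestimate the culture's paused fraction, increasingly as the movie proceeds, though the size of the excess needs measuring. Let's omit polylysine from the medium and use a thin, well-rinsed coating or an agarose pad. We can then check that cell bodies elongate at the culture's rate, and compare filament extension with two-colour pulse labelling in suspension.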